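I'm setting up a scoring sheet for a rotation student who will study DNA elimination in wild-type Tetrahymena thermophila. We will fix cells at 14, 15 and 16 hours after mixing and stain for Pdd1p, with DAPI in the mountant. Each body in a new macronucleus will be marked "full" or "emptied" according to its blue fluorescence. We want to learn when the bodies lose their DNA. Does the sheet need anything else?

Add an anti-DNA antibody to the staining and give it its own column. During your time window, Pdd1p bodies are faint with DAPI while they still contain DNA, and the antibody lights them up strongly. Your student would therefore mark DNA-containing bodies as emptied.

Have the student locate each Pdd1p focus and grade its antibody signal against the rest of the nucleus. Those grades describe staining and should not be presented as DNA concentrations. Back them up with Tlr1 FISH on the 14-hour sample, and remove the DAPI-based "emptied" category.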